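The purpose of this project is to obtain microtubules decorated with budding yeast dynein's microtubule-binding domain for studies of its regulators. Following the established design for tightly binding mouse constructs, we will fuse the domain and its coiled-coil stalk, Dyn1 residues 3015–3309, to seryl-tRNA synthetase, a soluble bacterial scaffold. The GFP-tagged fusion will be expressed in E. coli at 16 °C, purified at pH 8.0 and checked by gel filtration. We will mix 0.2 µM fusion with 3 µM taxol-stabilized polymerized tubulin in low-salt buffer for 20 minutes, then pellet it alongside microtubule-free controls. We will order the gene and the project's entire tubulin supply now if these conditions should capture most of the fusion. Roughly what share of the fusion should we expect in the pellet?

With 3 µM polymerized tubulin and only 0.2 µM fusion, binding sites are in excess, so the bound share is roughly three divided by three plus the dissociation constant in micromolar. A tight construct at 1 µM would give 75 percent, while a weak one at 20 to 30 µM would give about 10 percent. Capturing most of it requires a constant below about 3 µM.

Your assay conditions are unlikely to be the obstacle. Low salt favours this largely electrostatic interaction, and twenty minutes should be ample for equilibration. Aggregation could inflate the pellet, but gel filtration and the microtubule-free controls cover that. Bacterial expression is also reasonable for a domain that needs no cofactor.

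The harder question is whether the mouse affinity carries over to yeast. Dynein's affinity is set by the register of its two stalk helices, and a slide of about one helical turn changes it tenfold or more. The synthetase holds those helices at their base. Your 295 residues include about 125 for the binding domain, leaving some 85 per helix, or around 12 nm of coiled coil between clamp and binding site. Which alignment do your chosen endpoints impose at that clamp? An offset of four residues in one helix could switch the state while leaving the protein soluble, fluorescent and normal on gel filtration. That makes the junction worth questioning, but it does not show that yours is wrong.

It took experiments, so far only a few, to show that 3015–3309 behaves as the weak register. Its affinity is only loosely pinned down, in the high single micromolar range, so 3 µM polymer falls well short of half saturation. Starting at 3019 restores the intended alignment, although full strong binding then needs a disulfide cross-link. A simpler route to a constant near 1 µM is to let the scaffold's helices replace the stalk.

Plan on only about a quarter of your present fusion pelleting, with a minority much more certain than the exact share. I would redesign before ordering, placing Dyn1 3097–3220 directly between 23 residues of the scaffold's outgoing helix and 29 of its return helix. Buy just enough tubulin to measure its affinity first.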